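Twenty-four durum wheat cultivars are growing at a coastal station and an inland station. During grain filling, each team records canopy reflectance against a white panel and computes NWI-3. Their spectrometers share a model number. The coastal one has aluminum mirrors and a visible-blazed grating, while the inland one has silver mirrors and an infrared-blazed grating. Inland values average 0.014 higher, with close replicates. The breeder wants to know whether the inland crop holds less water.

Begin with what the detector records. At one wavelength, a canopy of reflectance R gives GR + a counts, where G combines illumination and instrument response, and a is stray light plus residual dark signal. An ideal white panel gives G + b, with its own unwanted signal b. Therefore:

Measured R = (GR + a)/(G + b).

G cancels when a and b are negligible. Silicon responds weakly at 970 nm, so those terms can matter there, by an amount that depends on the optics. This mechanism is plausible, but field evidence is sparse, and the offset's size and sign must be measured.

Writing q = R970/R880 gives NWI-3 = (q − 1)/(q + 1). A small fractional error e in q moves the index by 2qe/(q + 1)², roughly e/2. A 2% overestimate thus adds about 0.01, comparable to the breeder's gap, and every replicate shares it.

The observed gap is consequently a site difference plus an instrument difference. To isolate the second, make the first zero by having both instruments view the same wheat at the same moment.

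1. Document each unit's optics and processing, and take the coastal unit as the reference.
2. Collect simultaneous pairs over plots covering both stations' wet-to-dry range, with height, field of view, panel and smoothing matched.
3. Form d = coastal unit − inland unit, and plot it against the pair mean.
4. Where d is flat, corrected inland = inland + mean(d). Where it trends, fit coastal = intercept + slope × inland by Deming regression, because both readings contain error.
5. Check that corrected differences center on zero in withheld plots, ideally on another day.
6. Recalculate the station gap. For a constant correction from n independent pairs, its standard error is √(SE² + SD(d)²/n), where SE is the gap's sampling error. Interpret gaps beyond roughly twice this.

Without pairs, the two terms remain inseparable. Cultivars can still be compared within a session, but deciding which station is more stressed requires independent evidence such as leaf water potential.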